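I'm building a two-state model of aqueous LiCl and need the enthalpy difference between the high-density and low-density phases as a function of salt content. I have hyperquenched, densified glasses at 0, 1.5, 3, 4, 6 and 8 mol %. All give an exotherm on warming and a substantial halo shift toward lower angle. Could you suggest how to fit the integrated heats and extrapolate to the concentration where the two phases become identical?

Before fitting, establish which heats belong to a change of phase. Your 6 and 8 mol % glasses probably just relax. Salt-dominated glasses lose their densification near water's transformation temperature, with similar heat release and halo movement, and including them would distort your extrapolation.

1. Add a concentrated reference to the series. Pressure-anneal everything by warming to 175 K at 1.9 GPa, lowering the pressure to 0.15 GPa at 140 K, and quenching.

2. Heat each sample at 30 K/min to just beyond the first exotherm, short of crystallization. Hold it near 128 K for 30 minutes to bring out the weak low-density glass transition, then cool and remeasure.

3. Sort the samples using magnified traces, which is the decisive step. Polyamorphic ones first show a glass transition near 120 K, a spike and the exotherm, then a feeble transition at 128–136 K on remeasurement. Relaxing ones show the reference's transition near 140–142 K both times, roughly ten times larger than the feeble one. Never exclude a sample for a large 140 K rescan step alone, since polyamorphic glasses made from frozen solutions can have one. Its lower first-scan transition must be missing.

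4. Repeat at heating rates q of 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. Expect activation energies E around 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for salt-dominated ones.

5. Take diffractograms every 2 K. A jump with coexisting halos supports two phases, while drift across about 10 K suggests relaxation. Salt-broadened halos can blur a jump, so calorimetry must agree.

Fit only the polyamorphic samples, and describe the others as relaxing continuously, although a hidden sharp component remains possible. Report the concentrations bracketing the loss of the lower transition. The expected limit, roughly 5 mol %, rests on thin evidence and differs among labs and preparation routes, so locate it yourself.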